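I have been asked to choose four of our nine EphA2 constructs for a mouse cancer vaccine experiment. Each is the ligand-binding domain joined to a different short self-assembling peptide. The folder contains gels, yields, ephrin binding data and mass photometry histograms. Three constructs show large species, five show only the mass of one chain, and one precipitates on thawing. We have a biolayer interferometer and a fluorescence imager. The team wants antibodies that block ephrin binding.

My instinct is to start with the three large ones, but what does a monomer peak actually tell me? Mass photometry sees very dilute protein, in which weak oligomers fall apart. Light scattering would not settle it, since a fusion can look monomeric by both DLS and SEC-MALS and still be much more immunogenic than unfused antigen. Perhaps it assembles in crowded tissue, or perhaps the peptide engages antigen-presenting cells. Neither is proven, but those five stay eligible.

First, I will reject only for precipitation, poor purity, inadequate yield or lost ephrin binding. I will record size and keep monomeric fractions. We need neither a defined particle nor an epitope formed by oligomerization.

Second, I will look for avidity. I will load ephrin on the sensors, dip them into 200 nM fusion or unfused domain for two minutes, and follow dissociation for fifteen. With R0 as the response when dissociation starts, ln(R/R0) against time has slope −koff for simple binding. About six repeats should show whether a slightly shallower slope exceeds the scatter. That would favor a construct, though an unchanged slope excludes nothing.

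Third, if mice can be spared, I will inject comparably labeled fusion and unfused domain into opposite footpads and compare each animal's popliteal nodes for at least 72 hours. A fusion that trails on day one can lead on day three.

Fourth, I will fill the four places using these hints, prior evidence that each peptide assembles, and variety of peptide type, deliberately including apparent monomers. Ties go to small or shielded scaffolds, which tend to draw fewer antibodies against themselves.

Finally, I will immunize alongside unfused domain with identical boundaries, dose and adjuvant, then measure ephrin blocking, EphA2 titers and anti-scaffold titers. The evidence for these hints is thin and supplies no cutoffs, so I will check whether any tracked the outcome.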